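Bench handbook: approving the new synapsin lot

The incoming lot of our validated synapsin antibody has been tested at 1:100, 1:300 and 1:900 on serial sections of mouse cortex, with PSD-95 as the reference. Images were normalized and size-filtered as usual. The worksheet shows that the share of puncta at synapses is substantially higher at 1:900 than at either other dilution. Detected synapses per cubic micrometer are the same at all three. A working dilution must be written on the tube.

Use 1:900, the dilution with the highest synaptic share.

1. Read the density column, because share alone misleads when dilution removes synaptic and nonsynaptic puncta together. A stain can then look just as specific while missing most synapses.
2. Note that density is unchanged for this lot. No detections have been sacrificed, so picking the cleanest stain is correct and also saves antibody.
3. Label the tube 1:900 and proceed with routine staining. Measure density again before going any weaker, since the worksheet covers only this range.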